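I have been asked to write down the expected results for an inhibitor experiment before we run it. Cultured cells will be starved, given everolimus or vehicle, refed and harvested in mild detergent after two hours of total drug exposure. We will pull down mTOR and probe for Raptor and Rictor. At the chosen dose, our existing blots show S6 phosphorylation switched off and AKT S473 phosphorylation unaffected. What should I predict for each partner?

Everolimus works by recruiting FKBP12, and that tells me more about this pull-down than the AKT blot does. Such drugs can reduce recovery of both partners within a couple of hours, so my prediction is Raptor down, Rictor down and phospho-AKT steady.

It is tempting to mark Rictor as unchanged, since rapalogs supposedly need about a day to affect mTORC2. But selective signaling does not guarantee a selective pull-down. Phospho-AKT reflects a balance of kinase activity, phosphatases and feedback, while my beads retain only what stays together through lysis and washing.

For each partner I will calculate (partner / precipitated mTOR) with drug, divided by the same quantity with vehicle. I want four or more matched replicates, because one blot could miss a modest drop. I also need a starved sample, since refeeding itself can raise Rictor recovery and the drug might merely block that rise.

My prediction rests largely on one fibroblast line in digitonin, so I will check it here with a reciprocal pull-down. Even a confirmed drop would not prove that complexes separate inside living cells.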